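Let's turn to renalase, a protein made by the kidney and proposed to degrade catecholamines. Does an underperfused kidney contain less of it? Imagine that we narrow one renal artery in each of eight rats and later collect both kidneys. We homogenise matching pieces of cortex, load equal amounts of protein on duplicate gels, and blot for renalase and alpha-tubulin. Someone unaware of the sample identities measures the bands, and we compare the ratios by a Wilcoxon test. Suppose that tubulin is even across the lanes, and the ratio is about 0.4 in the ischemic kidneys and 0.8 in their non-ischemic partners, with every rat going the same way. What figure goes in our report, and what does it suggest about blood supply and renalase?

The blot measures antibody binding at renalase's size per amount of cortical protein. With equal loading and even tubulin, the change lies in the renalase band itself. If narrowing had no effect on one side relative to the other, the paired differences would scatter around zero. Eight out of eight in one direction gives an exact two-sided signed-rank P of about 0.008.

Narrowing also activates the renin-angiotensin-aldosterone system, which might alter renalase independently of flow. However, both kidneys receive the same circulating hormones, so these alone are unlikely to produce a twofold difference within each rat. Angiotensin generated locally in the narrowed kidney could contribute, but that would be a route by which underperfusion acts.

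The partner kidney also takes on extra work and might increase its renalase. To explain the whole result, it would have to double renalase relative to both total protein and tubulin, which ordinary compensatory growth is unlikely to do. Sham-operated kidneys would establish the normal level. Conversely, injury to the proximal tubules that make renalase could contribute to the fall. Even tubulin does not exclude this, but it would explain why the cortex contains less without making the measurement false.

The report should state that cortical renalase relative to tubulin was about 50% lower in ischemic kidneys than in their partners (0.4 versus 0.8, eight pairs, P of about 0.008). This suggests that adequate blood supply helps maintain renal renalase content, while leaving the mechanism, secretion and catecholamine breakdown untested.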